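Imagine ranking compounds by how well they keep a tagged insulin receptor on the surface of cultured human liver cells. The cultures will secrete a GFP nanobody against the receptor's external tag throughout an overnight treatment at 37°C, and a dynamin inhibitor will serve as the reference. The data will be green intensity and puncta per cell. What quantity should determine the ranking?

Ranking by brightness is customary, but green = labeled surface receptor + internalized label. Blocking uptake can raise the first term yet shrink the sum.

That probably explains why AP-2 loss dims the DMA-1 nanobody reporter in worm PVD neurons, though lower expression, delivery or nanobody supply might instead. Liver cells need their own check. Puncta lost with dynamin inhibition suggest endocytic origin, without persistent ones excluding it.

Preventing uptake during labeling removes the second term. Treat cultures that don't secrete nanobody, label and wash them intact at 4°C, and rank by fluorescence measured without warming.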